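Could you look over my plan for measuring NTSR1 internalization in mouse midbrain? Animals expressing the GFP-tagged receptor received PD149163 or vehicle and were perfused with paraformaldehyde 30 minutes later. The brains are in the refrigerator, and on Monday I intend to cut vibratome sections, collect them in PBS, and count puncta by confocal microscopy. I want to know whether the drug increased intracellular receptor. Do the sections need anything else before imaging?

Puncta like these form when living neurons take activated receptors from the membrane into endosomes. In acute slices, cutting probably releases neurotensin and starts that process before the experiment begins. That is the reason for recovering live slices in 1 μM SR48692 and withdrawing it at imaging.

Your animals were perfused with fixative before any cutting. Their receptors can no longer traffic, so an antagonist in the collection wells would have nothing to prevent. Go ahead with plain PBS.

Cut all brains at the same thickness, choose matching midbrain levels, and mount the groups together. Acquire stacks with identical settings and avoid saturating bright cells. Code the files so that you are blind to treatment, then count vesicle-sized intracellular spots with one set of size and intensity criteria. A section without the tag will help you recognize autofluorescent granules.

Average the cells within each mouse and compare drug with vehicle, using animals as your replicates. Expect some puncta in the vehicle group, which provides the proper reference.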